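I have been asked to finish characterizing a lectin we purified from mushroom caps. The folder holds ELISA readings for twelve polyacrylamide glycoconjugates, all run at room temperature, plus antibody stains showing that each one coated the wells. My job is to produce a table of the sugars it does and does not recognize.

I can't fill the "does not" column yet. A glycan can bind on one carrier and look blank on another, and those stains only show that antibodies could reach it. I'll order every candidate on both polyacrylamide and human serum albumin, coat them side by side, and subtract each bare carrier's signal. I'll run room temperature and 4°C, then check cells that display these glycans. Reproducible, specific binding on either carrier counts. "No detectable binding" requires both carriers failing at both temperatures, with working controls and no contradiction from the cells.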